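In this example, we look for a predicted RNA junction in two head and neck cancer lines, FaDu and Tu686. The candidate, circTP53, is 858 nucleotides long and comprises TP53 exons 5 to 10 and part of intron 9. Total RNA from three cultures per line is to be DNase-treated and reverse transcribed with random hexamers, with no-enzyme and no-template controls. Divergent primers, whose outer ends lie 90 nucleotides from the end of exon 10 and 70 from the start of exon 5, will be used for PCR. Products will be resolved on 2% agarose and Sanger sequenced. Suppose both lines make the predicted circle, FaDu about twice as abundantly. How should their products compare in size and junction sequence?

Divergent primers point away from each other on the ordinary linear transcript. Back-splicing joins the end of exon 10 to the start of exon 5, so that they face each other across the junction. The product is therefore 90 + 70 = 160 base pairs, and it excludes the retained part of intron 9.

Could rearranged DNA or a copying artefact supply this junction instead? DNase treatment and the no-enzyme control address DNA templates, and template switching would be unlikely to recreate the exact splice boundaries in six separate cultures. A junction alone does not prove circularity, but here both lines are assumed to make the circle, so these alternatives do not alter the prediction.

Abundance affects yield, but not length or sequence. FaDu may give a brighter band, although endpoint PCR will not reliably show a twofold difference. Both lines should give a 160-base-pair product with the same junction sequence, the last base of exon 10 followed directly by the first base of exon 5, and the controls should be blank.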